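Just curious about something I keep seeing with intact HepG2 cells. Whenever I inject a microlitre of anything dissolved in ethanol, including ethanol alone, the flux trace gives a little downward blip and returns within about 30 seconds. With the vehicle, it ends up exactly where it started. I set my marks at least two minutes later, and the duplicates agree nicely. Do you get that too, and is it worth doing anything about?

That blip is a common injection artefact, and it needs no fixing. Ethanol holds considerably more dissolved oxygen than medium, so even a microlitre nudges the oxygen signal up. Because flux is calculated from the slope, that small step appears as a brief dip, stretched out by the software's smoothing.

Your vehicle trace returns to baseline, your marks fall well clear of the disturbance and your duplicates agree, so carry on as you are.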